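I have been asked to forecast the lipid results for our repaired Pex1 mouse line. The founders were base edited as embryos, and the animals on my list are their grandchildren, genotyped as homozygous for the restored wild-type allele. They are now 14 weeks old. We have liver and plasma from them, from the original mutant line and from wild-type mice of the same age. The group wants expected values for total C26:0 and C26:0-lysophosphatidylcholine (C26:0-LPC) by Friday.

My instinct is to write down wild-type levels for both. Is there any reason to separate them? There would be if we had treated only the livers of mutant pups. In that setting, C26:0-LPC can stay at untreated levels for months, even in liver, while total hepatic C26:0 recovers. It is a small pool with its own turnover, in an animal that has already accumulated lipid and still has defective tissues.

These mice, however, inherited two repaired alleles. Every cell, including those in the marrow, has had working Pex1 since conception. No mutant tissue exists to supply the lipid, and there was no earlier period of disease to leave a backlog. My instinct stands.

I will predict wild-type values for both markers in liver and plasma. After confirming that each separates the two control groups, I will calculate rescue as (mutant − repaired) / (mutant − wild type), with a confidence interval, and expect about 1. A high C26:0-LPC value would be a real surprise, and I would recheck that sample's identity and genotype.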